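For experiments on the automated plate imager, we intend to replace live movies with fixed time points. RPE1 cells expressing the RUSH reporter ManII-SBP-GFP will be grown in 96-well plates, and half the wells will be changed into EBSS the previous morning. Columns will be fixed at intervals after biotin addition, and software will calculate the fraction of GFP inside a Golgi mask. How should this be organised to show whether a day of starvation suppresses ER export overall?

Run a differently released reporter and a trigger-free endogenous cargo alongside the RUSH wells. After 24 hours in EBSS, ManII-SBP-GFP stays delayed in RPE1 cells while SLF-released ss-DsRed and endogenous ERGIC-53 return to about fed rates. Fixing cells and imaging more of them will not make that reporter representative.

1. Prepare fed, 2-hour and 24-hour groups for every assay, replacing the medium completely with EBSS for starvation. All three cargoes slow at 2 hours, so that group shows whether each assay can detect a delay.

2. Release the RUSH reporter with 200 nM biotin and fix a time series, including unreleased wells as a baseline. Estimate the time to half-maximal Golgi signal. This interval includes biotin uptake and unhooking as well as transport.

3. In parallel wells, release FKBP-aggregated ss-DsRed with 50 µM SLF and score Golgi arrival the same way. This avoids the biotin step, which any additional RUSH cargo would share.

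4. In sister cultures, follow endogenous SNAP-tagged ERGIC-53 accumulating at new peripheral sites. Use live imaging, because a snapshot cannot tell which sites are new. This supplies a proxy for export with no trigger at all.

5. Compare each assay with its own fed control across independent platings, since the readouts have different baseline speeds.

6. If only RUSH is slow, repeat it in fed and starved wells with much more biotin. Slower release and a real ManII transport defect are both possible, and a gap that closes shows that release was limiting.

7. If the gap remains, put ManII in the SLF system. A delay that moves with the cargo points to transport, whereas one that stays with RUSH points to the assay.

8. Report overall suppression only when both release systems and the endogenous cargo slow. When RUSH is the exception, report a delay specific to that cargo or assay.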